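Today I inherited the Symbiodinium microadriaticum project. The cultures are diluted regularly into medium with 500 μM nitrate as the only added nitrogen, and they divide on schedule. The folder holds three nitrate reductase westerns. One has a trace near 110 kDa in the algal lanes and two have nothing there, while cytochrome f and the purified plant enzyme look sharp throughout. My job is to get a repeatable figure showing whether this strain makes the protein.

I should starve the cells of nitrogen, give nitrate back under the lamps, and harvest that same day. Another blot of the maintenance cultures would probably repeat what is in the folder, because steady growth on nitrate often leaves the enzyme near or below detection. Perhaps a tiny pool is enough for growth, though that is untested. Those lanes show neither a broken assay nor a failure to reduce nitrate.

On Monday I will freeze a replete sample from each of three exponential cultures and wash the remainder into nitrogen-free medium. On Friday morning I will take depleted baselines and divide every culture three ways, giving 500 μM nitrate, 500 μM ammonium or no nitrogen. All flasks go under about 150 μmol photons per square metre per second, as the response is weaker in darkness. I must check that the nitrate medium has no ammonium, since an even mixture could erase most of the induction.

Harvests fall at three and six hours. I will have the extraction buffer ready, because cells taken off nitrate lose the band within hours. This first week doubles as a pilot. If the baseline is high or the rise is erratic, I will vary the starvation and harvest times.

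My readout is the background-corrected 110 kDa band divided by cytochrome f at about 32 kDa. Each gel gets purified plant enzyme and an induced extract. An empty plant lane sends me back to the blotting procedure. A good plant lane beside empty induced lanes sends me to induction, extraction and antibody recognition. If both work and loading is sound, an empty replete lane probably just means low abundance.

I will confirm the band by peptide competition or mass spectrometry. I won't check induction by qPCR, since the transcript often stays level while the protein moves. Any claim about assimilation will have to wait for activity or isotope measurements.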